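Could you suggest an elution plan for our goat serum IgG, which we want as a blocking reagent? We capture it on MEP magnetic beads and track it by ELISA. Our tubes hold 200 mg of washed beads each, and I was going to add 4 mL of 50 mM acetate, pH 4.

Release from crowded MEP beads can depend more on acetate strength and bead concentration than on going below pH 4. Your recipe could leave most IgG behind. Instead, give each tube 10 mL of 0.5 M acetate, pH 4, making 20 mg/mL, and mix for ten minutes. Anticipate roughly three quarters coming off, with more contaminating protein. That estimate is for rabbit antibody, and experience varies among labs, so test 0.05–1 M on your goat samples. Take the weakest strength giving sufficient IgG by ELISA, and inspect albumin on a gel.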